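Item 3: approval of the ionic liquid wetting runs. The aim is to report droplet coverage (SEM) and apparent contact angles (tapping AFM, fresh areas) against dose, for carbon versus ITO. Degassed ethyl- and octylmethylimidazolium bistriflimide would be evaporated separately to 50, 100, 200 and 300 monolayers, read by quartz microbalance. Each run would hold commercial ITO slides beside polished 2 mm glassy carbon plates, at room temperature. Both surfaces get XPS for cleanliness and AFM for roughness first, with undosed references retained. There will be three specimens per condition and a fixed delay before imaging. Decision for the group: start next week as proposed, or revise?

Fifty to 300 monolayers of these liquids amounts to tens to a couple of hundred nanometres of material, so any droplets should be readily visible by SEM and AFM. Both substrates conduct, which limits charging, and the liquids are too involatile at room temperature to disappear while awaiting imaging.

If carbon and ITO show different coverage and angles, what else could have caused it? Unequal dosing is unlikely to matter much when they sit side by side, since a millimetre or so of height difference is small against a normal source distance. The microbalance gives a nominal dose, but any calibration error is shared. Contamination and polishing scratches could pin droplets, and the prior XPS and roughness measurements address exactly those possibilities. The fixed delay makes ripening times comparable, fresh AFM areas avoid beam-altered liquid, and three specimens will show the scatter. Tip forces can distort a droplet, but tapping limits this and the angles are properly described as apparent.

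If carbon instead shows few droplets or none, I would wonder whether the liquid had soaked in. That would be a serious problem with porous carbon or carbon tape, but glassy carbon has essentially closed porosity and is impermeable to such liquids. A solid 2 mm plate also has no underlying support to influence wetting, and no thin coating to lift or leak. Failed deposition would be evident from the microbalance and neighbouring ITO. That leaves a continuous film, quite plausible for the octyl salt, which would be a real wetting result. The undosed references and AFM give a basis for recognizing it, because a film this thick should bury the fine polishing texture.

Similar behaviour on both surfaces would be interpretable too, given four doses and two chain lengths over which a difference could emerge. The findings will apply to polished glassy carbon and this ITO as prepared, which meets the stated aim. I see nothing that warrants a delay, and the group should start next week as proposed.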